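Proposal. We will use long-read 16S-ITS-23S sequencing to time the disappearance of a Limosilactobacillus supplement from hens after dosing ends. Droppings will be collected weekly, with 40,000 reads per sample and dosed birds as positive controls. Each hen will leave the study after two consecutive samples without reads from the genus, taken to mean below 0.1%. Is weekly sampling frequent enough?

Review. Depth is the obvious concern, but 40,000 reads would give about forty at your threshold under fair recovery. My concern is that the schedule depends on one assay's silence. Sequences that an assay recovers badly can stay hidden on every repeat. In PCR copy counting, for instance, a primer-site variant hides the same gene copy each time. Your two negatives could likewise be one error repeated, making persistence look too short at any sampling interval.

This profiling method can miss a genus at 10% or more while detecting it in other samples, so neither depth nor dosed controls establish your ceiling. The cause is unknown and laboratories differ, so please check. Before releasing a hen, test the same DNA by qPCR for the supplement strain (hens often carry native Limosilactobacillus) and for total bacteria, with positives and extraction blanks, validated below 0.1%. Choose the interval from those decline curves.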